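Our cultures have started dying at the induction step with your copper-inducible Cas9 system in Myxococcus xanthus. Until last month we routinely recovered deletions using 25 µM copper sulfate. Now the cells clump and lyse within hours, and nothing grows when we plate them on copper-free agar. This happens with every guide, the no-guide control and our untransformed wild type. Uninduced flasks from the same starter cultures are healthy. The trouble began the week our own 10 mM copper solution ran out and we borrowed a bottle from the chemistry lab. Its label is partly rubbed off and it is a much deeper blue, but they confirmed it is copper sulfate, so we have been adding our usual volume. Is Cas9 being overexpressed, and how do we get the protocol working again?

This is almost certainly copper poisoning from a more concentrated stock. Your untransformed wild type has no Cas9 and dies too, which rules out overexpression as the cause. A 10 mM copper sulfate solution is only faintly blue, so a deep blue bottle could be 0.5 to 1 M. Your usual volume would then give 1.25 to 2.5 mM instead of 25 µM.

Set that bottle aside and make your own, since guessing a dilution is unreliable and it could also contain acid or ammonia. Dissolve 125 mg of copper sulfate pentahydrate in water to a final 50 mL for 10 mM, or use 80 mg of the anhydrous salt. Filter sterilize it and add 25 µL per 10 mL of culture.

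To confirm, split a healthy wild-type culture into three flasks with no copper, 25 µM from the fresh stock, and your usual volume of the borrowed solution. Only the last should lyse, and you'll know within hours. You can run a real induction alongside, using an unexposed starter and your existing constructs.

If the fresh stock also kills, make new medium and test 0, 5, 10, 25 and 50 µM on wild type, because copper tolerance depends on medium composition and cell density. Otherwise, carry on with your original protocol.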